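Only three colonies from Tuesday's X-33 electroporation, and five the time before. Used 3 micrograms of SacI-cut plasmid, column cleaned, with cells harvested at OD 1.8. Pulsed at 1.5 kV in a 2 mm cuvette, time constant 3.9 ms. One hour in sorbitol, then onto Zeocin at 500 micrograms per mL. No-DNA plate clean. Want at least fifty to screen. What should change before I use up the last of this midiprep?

Drop the Zeocin to 100 micrograms per mL. At 500 you're mostly selecting for rare multicopy integrants and losing the ordinary transformants. Give them a longer recovery too, so that resistance is established before they meet the drug. Add 1 mL of ice-cold 1 M sorbitol immediately after the pulse, leave for an hour at 30 °C without shaking, then add 1 mL of YPD and shake for another two hours.

The next suspect is residual salt. With the usual 25 microfarads and 200 ohms, I'd expect a time constant nearer 5 ms, so 3.9 is a little short. Wash the cells twice in ice-cold water and once in sorbitol, and elute the DNA in water, adding no more than 10 microlitres to 80 of cells. Pulse an aliquot without DNA first. If that reads low, wash again, and if only the DNA sample reads low, the salt is in your eluate. The voltage and cuvette are fine.

OD 1.8 is only slightly late, but aim for 1.0 to 1.5 and use the cells that day. With DNA scarce, I'd also pretreat them for 30 minutes at room temperature in 100 mM lithium acetate, 10 mM DTT, 0.6 M sorbitol and 10 mM Tris, pH 7.5, which often improves efficiency tenfold or more. In that case, use three ice-cold sorbitol washes afterwards in place of the washes above.

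Stay with 3 micrograms, checking a little on a gel for complete digestion. Spread the whole recovery over several fresh YPDS Zeocin plates and give them three to four days in the dark. Fifty should be well within reach, and you can patch them onto 500 and 1,000 afterwards to look for multicopy clones.

Before digesting, save a microlitre of uncut plasmid to retransform E. coli. Restreak your eight existing colonies too, since they may already include a good multicopy producer.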